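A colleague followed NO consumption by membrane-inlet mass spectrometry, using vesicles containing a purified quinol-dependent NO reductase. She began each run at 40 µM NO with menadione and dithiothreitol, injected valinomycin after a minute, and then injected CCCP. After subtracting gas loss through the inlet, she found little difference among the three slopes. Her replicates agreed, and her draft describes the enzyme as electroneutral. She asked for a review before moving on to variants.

The conclusion does not yet follow. Valinomycin can inhibit this type of enzyme directly, hiding the acceleration caused by uncoupling, whatever instrument records it. Losing about a third of the activity would erase a 1.5-fold stimulation. The CCCP injection settles nothing, because valinomycin is still in the chamber. Evidence for this inhibition is limited to one enzyme, so she should test hers and proceed as follows.

1. Assay detergent-solubilised enzyme, which cannot build a gradient, with solvent, valinomycin, CCCP and both compounds. Use the working doses and donor. Calculate f = rate with ionophore / rate with solvent. This step matters most.

2. Treat fresh vesicles with only a protonophore whose f is near 1, starting with about 10 µM CCCP. Test any substitute separately. Dividing the old ratio by f is only a rough correction, since micelles and membranes take up ionophores differently.

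3. Record separate solvent and protonophore runs until NO is exhausted. Her successive slopes came from different concentrations, and NO above roughly 20 µM can preferentially suppress the uncoupled rate. Locate the optimum, probably near 5–10 µM, and divide the uncoupled rate by the coupled rate at that same concentration, still subtracting inlet loss. This is the respiratory control ratio.

4. Repeat with phenazine methosulfate and ascorbate to check for gradients made by the donor. A non-electrogenic cytochrome c-dependent NO reductase should show no stimulation under matched conditions.

5. For the variants, co-reconstitute an aa3-type cytochrome c oxidase and divide the NO ratio by the oxygen ratio. This controls for batch quality, as the enzymes mostly occupy different vesicles.

A reproducible ratio near 2 that passes these controls would support electrogenicity without establishing pumping or a proton pathway. A ratio still near 1 would fit either electroneutrality or a rate-limiting step insensitive to the gradient. Measuring membrane potential directly would distinguish them.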